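Dear student,

To find which transcription factors open chromatin, geneticists ask which binding motifs are disrupted by variants that alter accessibility. Tested across a whole tissue, a factor working in one cell type is drowned by irrelevant regions. Testing each cell type's regions separately recovers it. Any concentrated effect fades when combined with things that don't share it.

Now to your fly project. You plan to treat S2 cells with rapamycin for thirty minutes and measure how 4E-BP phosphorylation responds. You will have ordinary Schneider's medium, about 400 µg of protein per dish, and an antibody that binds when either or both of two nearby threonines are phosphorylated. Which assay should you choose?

A blot with that antibody would be your whole-tissue test, with the doubly phosphorylated protein as the responsive subset. Your case could be worse than dilution, because removing one phosphate creates a form that still gives signal. That form can rise in mammalian cells. In flies I only suspect it, but a flat band could have you wrongly reporting resistance.

No reanalysis can divide that signal afterwards, so separate the forms at the bench. Digest 100–200 µg with a protease that preserves the epitope and keeps the sites together. Spike every digest equally with heavy versions of the single and double phosphopeptides, and capture on your antibody overnight at 4°C. By mass spectrometry, divide each form's treated endogenous/standard ratio by the control's, correct for total 4E-BP, and report both.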